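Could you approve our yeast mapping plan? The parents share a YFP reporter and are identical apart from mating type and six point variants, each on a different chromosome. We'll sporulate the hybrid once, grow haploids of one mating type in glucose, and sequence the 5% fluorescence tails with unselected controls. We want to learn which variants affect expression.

The thing to ask of any pooled signal is whether it merges contrary contributions, which can erase each other. Mice that switch sides after mistakes, for example, can seem to repeat them when inattentive spells are averaged in.

In a cross, the equivalent requires alleles of opposite effect to sit close together and be inherited as a unit. That probably hides loci between divergent strains, where extra unselected meioses can reveal more, although reports are mixed and you would need to check the gain in such a cross.

Your six variants, however, occupy six chromosomes. They assort independently at the first meiosis, leaving intercrossing nothing to separate. Go ahead with one sporulation, sort both tails, and compare allele frequencies at each site.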